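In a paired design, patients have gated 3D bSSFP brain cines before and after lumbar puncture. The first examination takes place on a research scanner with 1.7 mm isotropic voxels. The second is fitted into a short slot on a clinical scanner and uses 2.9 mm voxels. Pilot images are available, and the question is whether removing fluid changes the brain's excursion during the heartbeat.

A cine records small movements only as changes in brightness. Phase-based optical flow may therefore mistake signal variation in mixed tissue-fluid voxels for excursion, and blurring cannot be counted on to lower its estimates. Voxels larger than about 1.8 mm can raise them, even after matrix and physical smoothing are equalized, creating a false treatment response. Acquire both examinations at 1.7 mm. Since this bias is only qualitatively documented, interpret the pilot pairs only after comparing both protocols in an untreated volunteer against scan-rescan variation.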